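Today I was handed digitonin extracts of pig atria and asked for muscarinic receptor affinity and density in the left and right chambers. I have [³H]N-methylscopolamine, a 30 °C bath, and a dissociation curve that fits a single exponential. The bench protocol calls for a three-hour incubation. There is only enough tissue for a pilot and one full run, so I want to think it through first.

I can't justify three hours from dissociation alone. Solubilized M2 from Sf9 cells overshoots at about 20 minutes, apparently relaxes toward lower affinity, and needs around 15 hours. Atria may differ, so my pilot will track binding below, near and above Kd, closely for an hour and then at 3, 6, 9, 15 and 21 hours. If a decline stops above zero, I'll assay on that plateau, since earlier readings would run high. Continuing loss would suggest inactivation, which can cost atrial extracts roughly a fifth of their binding over 30 hours.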